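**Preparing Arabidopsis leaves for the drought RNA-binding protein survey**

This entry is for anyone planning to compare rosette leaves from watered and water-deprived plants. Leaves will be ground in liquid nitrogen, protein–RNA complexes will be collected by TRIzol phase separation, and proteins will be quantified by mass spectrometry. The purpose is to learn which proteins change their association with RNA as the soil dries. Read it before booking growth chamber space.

Most people would irradiate the leaves with UV. In human HEK293T cells, that choice recovers much less protein than mild formaldehyde and is no cleaner for histone H3 or actin. Leaves may behave differently, so test first.

1. Divide leaves from each watering condition three ways at the intended input, since drought could affect reagent entry.
2. Vacuum-infiltrate one portion with 0.1% formaldehyde, allowing 10 minutes at room temperature, then 125 mM glycine for 5 minutes. Give another 400 mJ/cm² at 254 nm, and leave the third uncrosslinked to show background.
3. Extract each with and without RNase release to test dependence on RNA.
4. Blot equal shares of the final organic phases beside lysate for H3, actin and a known binder without an RNA recognition motif, because that motif can permit uncrosslinked recovery.
5. Choose formaldehyde if its binder signal is strongest, needs RNase and comes without the non-binders, then test key hits for direct contact with UV. Otherwise, take UV if clean and sufficient, or revise fixation and extraction before growing the full set.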